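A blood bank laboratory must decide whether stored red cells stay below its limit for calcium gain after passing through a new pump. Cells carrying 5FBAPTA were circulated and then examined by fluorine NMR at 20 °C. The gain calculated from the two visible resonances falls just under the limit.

**1. Can the pump be approved?**

Not yet. Roughly a third of the chelated calcium may be undetected at 20 °C, apparently because its complex binds protein.

**2. What measurement would settle it?**

Wash pre-pump and post-pump cells without calcium, lyse them and record relaxed spectra at 37 °C. Add the broad 7.3 ppm area to both the bound and total areas. Multiply bound/total by chelator concentration, and compare the gain with the limit.

**3. Would a standard multiplier do?**

No. The hidden share is poorly established, so fit it in every sample.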